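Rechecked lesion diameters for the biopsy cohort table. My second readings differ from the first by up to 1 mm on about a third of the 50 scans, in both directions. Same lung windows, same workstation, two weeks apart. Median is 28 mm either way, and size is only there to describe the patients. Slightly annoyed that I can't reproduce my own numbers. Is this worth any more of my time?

No, you have reproduced your numbers. A difference of up to 1 mm is about one pixel on a typical chest CT and less than 4% of a 28 mm lesion, which is well within normal reader variation. The differences go both ways and the median hasn't moved, so nothing suggests a drift in how you measure.

Keep the first readings, report the median and interquartile range in whole millimetres, and save the second set in case a reviewer asks. If you want a line for the methods, you could write, "Repeat measurements by the same reader two weeks later agreed to within 1 mm in all 50 cases." Then call the table finished.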